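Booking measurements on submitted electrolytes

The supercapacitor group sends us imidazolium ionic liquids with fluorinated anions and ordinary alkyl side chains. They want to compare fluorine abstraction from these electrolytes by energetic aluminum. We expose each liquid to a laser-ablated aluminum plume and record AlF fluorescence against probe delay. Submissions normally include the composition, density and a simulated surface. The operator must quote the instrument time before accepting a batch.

1. Sort the samples by anion. Its identity can shift AlF output more than tenfold even between similarly exposed CF₃ groups, so the simulated surface cannot support a quote.

2. Assign each a measured signal ratio, r, against the bistriflimide of the same cation. Default to 0.07–0.10 for triflate and 0.9–1.3 for tetrafluoroborate. Exposure would overrate the former and can underrate the latter.

3. Require a pilot for any other anion, because its signal could be less than a tenth of the exposure estimate.

4. Quote the reference time divided by r for signal shot noise, or by r² for background noise. This preserves signal-to-noise and can make triflate take about 14 or 200 times longer.

5. Start weak emitters near 42 J/cm² at 532 nm, since low fluence may leave them unquantifiable.

6. Bracket samples with references at that same fluence to track drift. Integrate only over delays before wall-scattered AlF returns.

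7. Replace the defaults with our own ratios as they accumulate, because the defaults cover only two cations on one instrument.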